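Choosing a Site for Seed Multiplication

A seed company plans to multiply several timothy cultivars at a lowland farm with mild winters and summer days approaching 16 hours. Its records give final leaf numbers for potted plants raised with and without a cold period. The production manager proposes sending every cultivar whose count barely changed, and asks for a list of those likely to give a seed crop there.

In timothy, leaf number often stays level even where heading depends on cold. The proposed list could therefore include cultivars that would yield almost no seed.

Before allocating land, grow chilled and unchilled plants at 15–20 °C in 16 h days for about 100 days. Compare heading dates, the proportion heading and the percentage of generative tillers, excluding stems that merely elongate. Shortlist cultivars that head equally promptly and fully unchilled. Always specify the daylength, since a northern cultivar that flowers without cold at 20 h may require it at 16 h.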